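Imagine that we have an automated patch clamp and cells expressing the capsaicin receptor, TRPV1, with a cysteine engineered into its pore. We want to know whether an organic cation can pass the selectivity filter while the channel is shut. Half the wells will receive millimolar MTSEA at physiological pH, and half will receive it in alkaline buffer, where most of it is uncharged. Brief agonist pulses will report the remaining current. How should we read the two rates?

You may want to argue that a tenth as much cation should give a tenth of the rate. But at position 679 of the closed rat channel, taking 2 mM external MTSEA from pH 7.4 to about 10 removes at least nine tenths of the cation and leaves half the rate. Even so, the cation is the form that modification follows. Other sites need not give that same factor, so we begin by finding out how ours responds to concentration.

The wells that matter most are therefore ones we have yet to add. Hold the pH at 7.4, and measure the time constant, τ, with fresh reagent at 2 and 0.1 mM. A roughly twentyfold increase justifies ordinary scaling over that range at that pH.

If the increase is much smaller, try plotting τ against 1/C, where C is the active concentration, and do not force the line through zero. You are fitting τ ≈ τmin × (1 + K/C). The intercept gives τmin, and slope divided by intercept gives K. Ask the line to predict a third concentration. Should it miss, work at concentrations low enough for rate to be proportional.

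Throughout, program reagent-free sweeps between exposures to correct for rundown, and read inhibition after washing so that reversible block is excluded. You can trap reagent that crosses the membrane with 40 mM L-cysteine in internal solution prepared that day.

Now we can return to charge. One approach is to run both concentrations near pH 10 as well. The charged fraction is 1/(1 + 10^(pH − 8.5)). Put a meter in the final solution, because the drop from pH 7.4 is tenfold at 9.5 and thirtyfold at 10.0. Plot τ against inverse charged concentration, then against inverse neutral concentration, and favor the form that better organizes all four conditions.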